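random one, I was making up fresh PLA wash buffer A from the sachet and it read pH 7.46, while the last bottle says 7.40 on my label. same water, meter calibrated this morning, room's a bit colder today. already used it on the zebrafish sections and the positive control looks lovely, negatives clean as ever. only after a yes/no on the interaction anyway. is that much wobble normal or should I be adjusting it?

Yes, that much wobble is normal, and I wouldn't adjust it. Buffer A is Tris-based, and its pH rises by about 0.03 for each degree of cooling, so a solution two degrees colder would explain the whole difference. It's also close to the ordinary variation between meter calibrations.

Your positive and negative controls show that the buffer works, so you can read your yes/no from those sections as usual and carry on with this bottle. If you store it in the fridge, just let it reach room temperature before washing.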